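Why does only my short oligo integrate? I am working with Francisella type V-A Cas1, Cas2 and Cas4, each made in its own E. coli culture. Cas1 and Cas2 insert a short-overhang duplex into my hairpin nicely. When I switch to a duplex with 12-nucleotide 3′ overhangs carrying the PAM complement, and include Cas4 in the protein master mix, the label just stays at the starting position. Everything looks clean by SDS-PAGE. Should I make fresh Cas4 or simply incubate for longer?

Cas1 from this system can turn off the nuclease activity of separately purified Cas4, even when Cas4 is in excess and the PAM complement is present. Your master mix therefore probably leaves the overhangs uncut. Premixing suits certain type I systems, but here you should hold Cas1 back until trimming is done.

1. Set up about 10 nM of your 5′-labelled duplex in 20 mM HEPES (pH 7.5), 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Don't skip the DTT, as Cas4 needs reductant.
2. Add only Cas4, at around 5 µM, and leave it for 30 minutes at 18 °C. Nanomolar amounts are unlikely to be enough.
3. Now bring in 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin, and give it 30 minutes at 30 °C. The extra Cas2 promotes full-site products.
4. Quench with EDTA and proteinase K, then resolve half-site and full-site products by denaturing PAGE.

Tune step 2 with several doses and times. Cas4 chews inward from 3′ ends and stalls at the PAM complement, but it can still wreck the substrate, so look for a shortened band that lasts. Ideally you want 27–29 nucleotides overall with overhangs of 4–6. Below 3, full-site integration fails.

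Put your current mix and a no-Cas4 reaction on the same gel, and keep the short oligo as your integrase control. Before remaking Cas4, see whether it cuts alone but stops when Cas1 is present, which would mean it is inhibited and still good. A catalytic mutant will check for contaminating nucleases.

The evidence is qualitative and covers few conditions, so don't count on manganese, 37 °C or a plasmid target to rescue your mix. Co-expressing and co-purifying all three proteins is a workable alternative. Either way, sequence the junctions before claiming proper PAM removal or orientation.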